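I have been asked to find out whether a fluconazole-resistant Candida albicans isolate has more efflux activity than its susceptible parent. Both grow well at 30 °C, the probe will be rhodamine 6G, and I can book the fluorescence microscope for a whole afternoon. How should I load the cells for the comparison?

The obvious choice is to starve them in buffer, which makes me pause, because loading conditions can decide whether a probe shows up at all. If accumulation needs growth, resting cells stay dark whatever their pumps do. That is probably why coumarin-tagged azoles fail in PBS, even with glucose, and need rich medium. Those probes are also drugs that can increase their own uptake during long exposures.

But my probe is rhodamine, which labels starved cells well, so the standard assay applies. I'll starve both strains in PBS, load with 10 µM dye for two hours, wash, and record the starting intensity. Then I'll add 2% glucose and follow the loss of signal alongside glucose-free samples. Faster glucose-dependent loss in the isolate would indicate greater efflux.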